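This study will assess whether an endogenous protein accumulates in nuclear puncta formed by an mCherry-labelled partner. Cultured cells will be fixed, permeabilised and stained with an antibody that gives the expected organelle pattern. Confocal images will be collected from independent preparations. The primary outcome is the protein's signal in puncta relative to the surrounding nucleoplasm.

**Positive results.** Punctate staining that disappears on knockdown will need no further detection control.

**Negative results.** Absence of signal will be interpreted only after the same antibody has detected its target within these puncta. Organelle staining and anti-mCherry staining are insufficient, because both can succeed while the target remains hidden. The frequency of this problem is unknown.

**Reference samples.** The first experiment will include an epitope-preserving GFP fusion of the target, expressed with and without the partner. Mitochondrial or other competing targeting sequences will be deleted. All samples will share one staining protocol and a far-red secondary, with endogenous exposures set independently.

**Measurement.** Reference puncta will be segmented on GFP, with low expressers included. We will compute (punctum − background) / (adjacent nucleoplasm − background) for fusion and antibody, and require staining of diffuse fusion.

**Decisions.** Matching enrichment will permit the conclusion "no detectable enrichment" for negative endogenous samples. Enrichment in GFP alone will yield "undetermined" and prompt retesting under other conditions. Failure of the fusion to enter will yield "antibody unvalidated". Fusion localisation will not count as proof of native recruitment or binding.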